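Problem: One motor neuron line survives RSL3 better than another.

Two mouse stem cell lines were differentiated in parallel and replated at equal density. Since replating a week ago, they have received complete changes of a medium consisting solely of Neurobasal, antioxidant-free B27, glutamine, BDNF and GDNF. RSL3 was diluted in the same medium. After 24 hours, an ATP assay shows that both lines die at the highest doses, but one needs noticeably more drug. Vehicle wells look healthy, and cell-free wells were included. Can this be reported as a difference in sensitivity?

Yes, provided it repeats. Survival under RSL3 can mislead when the treatment medium contains a thiol additive such as β-mercaptoethanol (BME), which can protect neurons even with antioxidant-free B27 and even though RSL3 inhibits GPX4 downstream of cysteine supply. Laboratories differ on that effect, so anyone whose recipe includes BME should check it by treating with and without the additive. Here, neither the wells nor the drug dilutions contain any. Keep the medium and analyze the plate normally.

1. Average the cell-free wells to obtain the blank, and average the vehicle wells separately for each line.
2. Convert each reading to percent viability as 100 × (treated − blank) / (vehicle − blank).
3. Fit viability against log concentration and estimate each line's EC50. If either plateau is poorly defined, repeat the 24-hour treatment with twofold dilutions from about 2 µM to below 1 nM.
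4. Divide the EC50 of the more tolerant line by that of the other to obtain the fold difference.
5. Confirm that the death is ferroptosis. At a lethal dose for each line, look for rescue by 1 µM ferrostatin-1 or liproxstatin-1, and for oxidation of BODIPY-C11. Use cells without GFP for the dye, because the signals overlap.
6. Repeat the comparison in independent differentiations at matched density, and calculate the uncertainty across those differentiations. Replicate wells on one plate show only technical variation.

If the shift persists and the controls support ferroptosis, report that one line is less sensitive to RSL3 under these conditions. Give both EC50 values, their ratio, the exposure time and the full medium recipe. No additional medium condition is needed to support that conclusion.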